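A completeness filter is meant to make genomes sequenced to different depths comparable, by keeping only positions read reliably in nearly all of them. Variable positions fail most often, however, so the filter removes real variation and diversity comes out low.

A transwell assay measures migration by counting cells on the underside of a porous membrane. In long assays, some cross and then drop into the well below, so a treatment that loosens attachment can seem to inhibit migration. Both methods omit a group with a character of its own.

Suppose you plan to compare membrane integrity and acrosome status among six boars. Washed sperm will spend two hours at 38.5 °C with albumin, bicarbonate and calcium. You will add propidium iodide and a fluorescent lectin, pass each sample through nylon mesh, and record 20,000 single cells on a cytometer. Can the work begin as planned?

Two steps here select by size, and if sticking together depends on health, they also select by health.

| Part | Genomes | Transwell | Sperm |
|---|---|---|---|
| Selection | Completeness filter | Underside count | Mesh and gate |
| Omitted | Variable sites | Detached cells | Clumps, probably live |
| Underestimated | Diversity | Crossing | Probably viability |

A boar with vigorous sperm could therefore rank poorly. Unlike fallen cells, clumps cannot simply be added to the tally, because each registers as one event.

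In stallions, motile sperm agglutinate in such medium, so live staining puts integrity about 20–30 points too low and exaggerates total acrosome reaction. For boars, treat this as a suspicion and run a pilot. Stain one portion as planned. Give another a fixable viability dye for 30 minutes, then 2% paraformaldehyde. Wash, disperse in 1% Triton X-100 for 10 minutes, wash, and label with FITC-PSA in Accumax. Inspect both for clumps and compare them with total motility. If the bias is present, live-stained integrity should fall well below motility, and the fixed preparation should largely close that gap.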